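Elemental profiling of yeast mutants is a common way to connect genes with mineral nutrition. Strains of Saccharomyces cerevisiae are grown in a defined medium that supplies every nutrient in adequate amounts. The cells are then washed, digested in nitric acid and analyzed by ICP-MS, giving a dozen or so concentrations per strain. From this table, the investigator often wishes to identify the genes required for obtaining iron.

Selection on iron alone can miss such genes, because uptake mutants may accumulate molybdenum while iron, copper, cobalt, manganese and zinc stay statistically unchanged. Under other conditions, iron or copper does fall. Strains should therefore be selected for high Mo, low Fe or low Cu, starting about 3.5 robust standard deviations from the reference median. High Mo suggests iron deficiency first, possibly through inadequate copper supply, with mitochondrial dysfunction the principal alternative. Rescue by added iron or copper helps distinguish them. Because the Mo-only pattern derives from one screen, it should be checked locally with FET3, FTR1 and CTR1 deletions.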